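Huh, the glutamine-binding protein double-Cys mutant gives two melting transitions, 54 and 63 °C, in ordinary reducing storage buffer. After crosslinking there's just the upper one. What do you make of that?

Most likely, part of your protein is already disulfide-bonded, since closely spaced cysteines may stay linked even in 10 mM DTT. The reduced fraction would melt at 54 °C and the tethered fraction at 63 °C, with crosslinking stabilizing the remainder. Copurified glutamine is the other good candidate, since partial occupancy can split a melt.

1. Titrate fresh DTT from 0 to 150 mM at pH 8 for an hour and remelt without removing it, alongside bismaleimide-crosslinked protein, which resists reduction. Growth of the lower transition only in the untreated mutant points to a disulfide. Use the lowest concentration that completes the shift for your unlocked control.
2. If nothing changes, dialyze extensively, or unfold in guanidine, wash and refold. Losing the upper transition without added reductant implicates glutamine.
3. If both persist, the domains may melt separately until crosslinking couples them.

Check the crosslinked sample by intact mass before comparing function, because melting alone may not distinguish a reagent bridge from a disulfide.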